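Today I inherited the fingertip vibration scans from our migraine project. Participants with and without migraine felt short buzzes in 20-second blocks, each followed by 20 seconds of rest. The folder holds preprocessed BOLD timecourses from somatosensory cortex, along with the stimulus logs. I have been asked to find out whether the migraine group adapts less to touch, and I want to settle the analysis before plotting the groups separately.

These curves are built from overlapping buzz responses, each a rise and then an undershoot. Late responses sit on several earlier undershoots, while the first peak is nearly clear of them. If migraine merely weakens the undershoot, I will see a higher plateau with adaptation unchanged. So I need the rest periods too.

I'll compute percent change from −4 to 0 s, after checking recovery there. My windows will be 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset, confirmed on the pooled curve. I'll compare groups on each, plus sustained minus transient.

The crucial question is whether any sustained gap remains among people with similar offsets. I'll match on offset, then back that up by regressing sustained on group, transient and offset. Persistence, with comparable transients, would point toward adaptation. Disappearance wouldn't exclude it, since both could share a cause.

The evidence behind this reasoning is modest, so I'll also simulate our logged timing without adaptation, varying only undershoot depth, to see whether a gap appears.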